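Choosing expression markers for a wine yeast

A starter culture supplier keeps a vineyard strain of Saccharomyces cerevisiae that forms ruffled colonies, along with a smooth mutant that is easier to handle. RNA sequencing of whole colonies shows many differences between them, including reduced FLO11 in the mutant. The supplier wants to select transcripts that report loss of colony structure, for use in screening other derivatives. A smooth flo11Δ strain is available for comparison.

Select the markers with a smooth mutant that still expresses FLO11. Losing structure may shift only a handful of genes, whereas deleting FLO11 can shift well over a hundred, including its own regulators TEC1 and MGA1. Markers chosen by overlap with flo11Δ could therefore report Flo11 loss instead of shape.

Delete the cell wall gene CIS3 in the ruffled parent, removing every copy. Confirm that the colonies are smooth and retain most of their FLO11 transcript. If they stay ruffled, try other structural genes. Sequence two independent isolates each of cis3Δ and flo11Δ beside the parent and mutant, and calculate log2 fold changes against the parent.

Among equally smooth strains, the one with the smallest response gives the best estimate of the structural effect. Keep as candidate markers only transcripts that change by similar amounts in every smooth strain. Those shared only with flo11Δ are consistent with a response to reduced Flo11.

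Support for cis3Δ comes from one background on rich medium, so validate it on the medium used for screening.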